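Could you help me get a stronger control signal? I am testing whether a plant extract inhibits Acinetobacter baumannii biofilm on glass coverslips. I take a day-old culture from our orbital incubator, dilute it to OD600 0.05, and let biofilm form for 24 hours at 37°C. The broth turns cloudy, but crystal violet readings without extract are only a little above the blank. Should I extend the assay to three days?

Before adding days, take your starter off the shaker. Cells of this species from an unshaken culture lay down much more biofilm on glass in 24 hours, and diluting to a set OD does not cancel the difference.

Put a fresh colony in low-salt LB and leave it still at 37°C for about 24 hours, using the same tube type and volume each time. Mix it at harvest and dilute straight into fresh medium at OD600 0.05, with no shaken step in between. Incubate the coverslips upright for 24 hours and stain as before.

How much you gain depends on your strain and needs measuring. Grow at least three independent starters each way, matched for age and diluted to the same OD. Subtract the blanks and divide the still signal by the shaken signal. Check also that the scatter is well below the inhibition you want to see. Then seed both extract and solvent control wells from the still starters, since mixing starter conditions could mimic or hide inhibition.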